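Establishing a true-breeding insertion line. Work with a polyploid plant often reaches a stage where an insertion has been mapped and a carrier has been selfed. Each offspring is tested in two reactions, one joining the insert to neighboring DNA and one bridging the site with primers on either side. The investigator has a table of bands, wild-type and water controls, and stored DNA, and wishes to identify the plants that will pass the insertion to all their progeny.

Sequence the bridging product from two-band plants before accepting them as hemizygous. Primers that appear specific on wild-type DNA may owe that specificity to competition from their perfect target. Homozygotes lack an amplifiable target, allowing a homeolog of equal length to take its place. The ordinary controls cannot expose this, and how often it happens is not well established.

Compare the reads with an alignment of all related copies. Target bases at diagnostic sites support hemizygosity, whereas consistent homeolog bases suggest homozygosity. Replace off-target primers with ones that discriminate more strongly at their 3' ends, then verify that only the suspected homozygotes lose the band.

Under disomic inheritance, one carrier in three should be homozygous. If a dozen or more include none despite on-target reads, the insertion may be abnormal. Check both junctions and prefer another line. Confirm important homozygotes by junction PCR on about 16 unselected selfed progeny, all of which should be positive.

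Sequencing can be omitted where no close copies exist, or where a proven homozygote already gives no bridging band under the same conditions.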